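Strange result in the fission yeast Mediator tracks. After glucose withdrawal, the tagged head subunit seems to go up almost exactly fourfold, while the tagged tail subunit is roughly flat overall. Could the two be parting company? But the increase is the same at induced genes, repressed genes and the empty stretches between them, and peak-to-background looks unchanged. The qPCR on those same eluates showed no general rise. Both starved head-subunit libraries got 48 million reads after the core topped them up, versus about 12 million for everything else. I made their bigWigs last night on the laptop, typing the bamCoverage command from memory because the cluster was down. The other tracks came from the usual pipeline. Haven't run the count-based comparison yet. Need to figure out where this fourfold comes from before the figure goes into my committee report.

The fourfold is almost certainly sequencing depth. Those libraries have four times the reads, and bamCoverage applies no normalization by default, so you probably left out --normalizeUsing on the laptop. That would raise peaks and background equally while leaving the qPCR flat, just as you see.

1. Check the command in your shell history against the pipeline's. Compare bin size, read extension, duplicate handling and filtering as well as normalization.
2. Regenerate both bigWigs with the pipeline's exact settings, or all the tracks together if the cluster is still down. If it uses RPGC, copy its effective genome size too. Don't simply divide by four, since usable read counts will differ from the totals.
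3. Run the count-based comparison from the BAMs, with library size normalization. I'd expect the global rise to vanish, leaving any real changes at induced and repressed genes.

If the difference survives, downsample the two BAMs with samtools view -s 0.25 and rerun them through the pipeline. If that removes it, the scaling is still wrong. Check also that the top-up reads were merged only once.

Nothing here suggests that head and tail are separating. Use the regenerated tracks in your report, with matched axes across conditions, and look for separation by comparing head-to-tail ratios at individual promoters across replicates.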